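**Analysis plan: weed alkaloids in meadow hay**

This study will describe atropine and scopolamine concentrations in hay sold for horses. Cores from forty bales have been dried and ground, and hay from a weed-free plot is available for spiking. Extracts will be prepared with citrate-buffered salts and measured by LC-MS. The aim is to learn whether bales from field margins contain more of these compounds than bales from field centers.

Ground hay (2.5 g) will be shaken for 30 minutes in 20 mL of acetonitrile alone before salting. We will omit conventional prewetting because it substantially weakens these signals in spiked tea, probably by holding the protonated alkaloids in an aqueous phase that is never analyzed.

That evidence is slight and may not transfer to hay. We will first compare wetted and unwetted spiked portions at equal acetonitrile volumes, adopting wetting only if raw peak areas support it. Extraction from naturally contaminated hay will be verified against acidified aqueous methanol.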